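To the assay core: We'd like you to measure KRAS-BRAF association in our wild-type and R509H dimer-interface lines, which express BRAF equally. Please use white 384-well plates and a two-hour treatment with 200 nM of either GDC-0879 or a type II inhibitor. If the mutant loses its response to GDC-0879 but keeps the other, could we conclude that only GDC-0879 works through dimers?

Reply: The usual first objection, that the mutant might be poorly expressed, is answered by your matched lines.

We would pause over treating an engineered defect as the only difference between them. Biological functions lean on one another, and whatever else breaks gets counted as an effect of the planned change. Malaria researchers, for example, delete map2 to make male parasites sterile, but the deletion also becomes underrepresented in mosquitoes, possibly because it impairs later development.

Your comparison presumes that both lines bind each drug equally well. For type I compounds such as GDC-0879, R509H weakens binding to the purified kinase domain around four- to sevenfold, probably because the interface and pocket are coupled. Type II compounds bind it normally and can still dimerize it. Your pattern could therefore appear even if both drugs had identical requirements.

A lost response can't be assigned to lost dimers until each compound's binding to the mutant is known. Send us both purified kinase domains, and we will run time-resolved FRET competition assays, correcting for each protein's tracer affinity. We'll also measure cellular dimerization and association over full dose ranges, extended upward for GDC-0879. You can judge dependence for a compound only if binding is maintained while dimers are eliminated.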